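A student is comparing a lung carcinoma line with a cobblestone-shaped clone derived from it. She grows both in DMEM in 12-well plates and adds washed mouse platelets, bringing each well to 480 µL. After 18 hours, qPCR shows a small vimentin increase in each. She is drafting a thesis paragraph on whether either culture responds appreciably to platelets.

**1. Why might her experiment understate both responses?**

DMEM supplies roughly 1.8 mM calcium, which can weaken platelet-driven induction. The likely reason is that platelets activate nonspecifically on their way to the monolayer, although this has not been shown directly. Repeating the same protocol would reproduce the problem.

**2. What should she do before writing?**

She should bind most of that calcium with EGTA, then immediately add platelets to 2 × 10⁷/mL. A near-equimolar 2 mM takes 9.6 µL of 100 mM stock per well. The useful range is tight and not established across lines, and little induction may survive above 3 mM. She should therefore compare 0, 1, 1.5, 2, 2.5 and 3.5 mM, each with platelets, buffer or 20 ng/mL TGF-β. The right dose maximizes the platelet effect without shifting baseline, TGF-β responsiveness or adhesion.

**3. If the parent still shows a smaller fold change, is it insensitive?**

It may simply start with much more vimentin, so she must compare baselines. To learn how much EGTA itself helped, she should compare induction with and without it within each culture.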